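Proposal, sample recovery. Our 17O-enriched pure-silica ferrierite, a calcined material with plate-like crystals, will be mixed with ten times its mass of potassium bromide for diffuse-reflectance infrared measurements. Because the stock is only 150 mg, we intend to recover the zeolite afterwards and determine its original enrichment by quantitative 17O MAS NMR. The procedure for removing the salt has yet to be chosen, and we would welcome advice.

Review. The proposal puts a clean-up between the creation of an isotope ratio and its measurement. Any clean-up liquid containing the labelled element may trade atoms with the sample. Insolubility is no defence, because bonds can part and rejoin, with new atoms in them, while the solid remains whole.

The natural way to remove the bromide is with water, which would offer ordinary oxygen to the ferrierite framework. The measured enrichment would err low, and the labelling method would get the blame.

The authors should know that pure-silica zeolites exchange oxygen with liquid water within hours, despite hydrophobicity and undetectable silanols. Ferrierite exchanges roughly a tenth in a week of stirring. The loss in a quick rinse is unknown and cannot be obtained by linear scaling. I recommend measuring enrichment before adding salt, and keeping most of the stock dry. If recovery is essential, rinse a small portion briefly, using the intended agitation and drying, and compare its mass-normalised 17O intensity with that of untouched powder, allowing several percentage points of uncertainty. Unchanged diffraction or 29Si spectra would not demonstrate retention.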